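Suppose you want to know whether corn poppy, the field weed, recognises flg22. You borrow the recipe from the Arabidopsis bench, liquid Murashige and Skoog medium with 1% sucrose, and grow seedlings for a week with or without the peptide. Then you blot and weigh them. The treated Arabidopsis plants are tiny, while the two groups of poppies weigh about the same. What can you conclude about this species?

You can conclude very little so far. Many of you will point to the positive control, but think about what it controls for. It shows that your peptide is active. It cannot show that the medium suits another plant, because Arabidopsis is inhibited even when fed sucrose. A poppy can perceive flg22 perfectly well and still keep growing in that medium.

So take the sucrose out of the treatment wells. Better still, set up four groups, with water or 5 µM flg22, each at zero and 1% sucrose. Match the salt strength and any medium changes. After five to seven days, weigh eight or more seedlings per group, and then do the whole thing again. For each medium in each run, divide the treated mean by the mock mean, subtract that from one, and multiply by 100. Look for something like 25%, and keep the medium that gives repeatable inhibition with healthy controls. If neither does, look for an oxidative burst before blaming the species.

Why keep the sugared groups? The evidence here is narrow, and you need to see whether it holds for your plant. Sugar may pay the growth cost of defence, but that explanation is untested.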